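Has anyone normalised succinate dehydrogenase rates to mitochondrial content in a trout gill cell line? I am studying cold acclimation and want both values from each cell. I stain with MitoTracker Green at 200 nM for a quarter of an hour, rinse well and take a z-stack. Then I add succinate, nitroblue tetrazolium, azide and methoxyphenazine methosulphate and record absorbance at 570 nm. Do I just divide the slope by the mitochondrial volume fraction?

The staining matters more than the arithmetic here. MitoTracker Green at that routine dose can reduce the very activity you are measuring, even in well-rinsed cells. Methoxyphenazine methosulphate bypasses the respiratory chain, but it does not protect against this effect.

Use GFP targeted to the mitochondrial matrix, which is not known to change the rate detectably. Knowledge of both labels' effects is limited and comes from human cells, so test unlabelled, dye-loaded and GFP-labelled sister cultures yourself, with 20–30 cells apiece. Until then, regard your existing rates as probably low. There is no standard multiplier that rescues them.

Once GFP passes that check, take your stack and assay the same cell. Calculate (absorbance change per minute minus the succinate-free slope)/(26,478 M⁻¹ cm⁻¹ × path length in cm), then divide by the volume fraction. Use GFP at every acclimation temperature, as it reports higher fractions than MitoTracker, and which is closer to the truth is unsettled.

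If your fish cells will not express it, stain one dish for volume and assay an unstained one. You will then have population averages only.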